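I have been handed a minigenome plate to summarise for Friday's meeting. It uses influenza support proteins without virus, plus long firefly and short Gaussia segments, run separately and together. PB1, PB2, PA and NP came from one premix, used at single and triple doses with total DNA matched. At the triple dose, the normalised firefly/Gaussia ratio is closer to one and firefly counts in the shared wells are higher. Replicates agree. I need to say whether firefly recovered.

Data like these arise when two templates share scarce replication proteins and then receive more of them. I would distrust a better ratio if polymerase had risen without NP, because output can fall in that situation, particularly from the longer template. Here the premix raised all four plasmids in proportion, and the firefly counts themselves went up. The straightforward reading is right. I will report that competition eased and firefly recovered, giving its fold increase as the triple-dose counts divided by the single-dose counts in the shared wells.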